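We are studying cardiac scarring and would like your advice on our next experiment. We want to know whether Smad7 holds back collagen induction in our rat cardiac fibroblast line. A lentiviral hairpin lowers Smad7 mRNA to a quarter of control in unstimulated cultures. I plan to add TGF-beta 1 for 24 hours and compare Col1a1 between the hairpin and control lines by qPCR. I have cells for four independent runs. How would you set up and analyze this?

The most valuable change is to measure Smad7 in the treated cells at harvest. A stimulus can partly or wholly restore a silenced transcript, and with Col1a1 alone you could mistake lost knockdown for a gene that does nothing.

1. In every run, give each line vehicle or TGF-beta. Measure Smad7, Col1a1 and a stable reference in the same RNA from all four groups. A pilot in control cells is no substitute, because their expression can stay level while the silenced line recovers.

2. Obtain ΔCq by subtracting the reference Cq from each gene's Cq. Calculate residual Smad7 as R = 2^−(ΔCq_knockdown − ΔCq_control), separately under vehicle and TGF-beta. Sustained silencing would keep R around 0.25 in both.

3. Model ΔCq for each gene using line, treatment and their interaction, with run as a block. The interaction asks whether knockdown depth changed for Smad7, and whether induction differed for Col1a1. Display all groups relative to vehicle-treated controls so you can see which line moved.

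4. If treatment pushes R toward 1, equal collagen induction settles nothing. Sample Smad7 mRNA and protein over several times and doses, looking for lasting depletion with a measurable collagen response below its plateau.

5. Confirm with a Smad7 knockout, which becomes your main experiment if the transcript returns, since it needs no RNA interference. Also overexpress Smad7, which should reduce collagen induction if it acts as a restraint.

6. If protein remains depleted throughout and collagen is still unaffected, recovery is not the reason. Consider a saturated response, a bypass route, redundancy or a true lack of effect.

The evidence for recovery is narrow, involves mRNA only, and comes from a different stimulus, so your cells may not show it. If they do, avoid calling it feedback without further work, because less effective silencing could look the same.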